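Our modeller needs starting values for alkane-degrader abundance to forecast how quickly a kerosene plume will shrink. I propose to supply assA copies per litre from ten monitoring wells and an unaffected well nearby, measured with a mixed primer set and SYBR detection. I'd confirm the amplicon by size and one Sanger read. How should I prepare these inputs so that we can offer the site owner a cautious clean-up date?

Each count comes from dye binding to whatever double-stranded DNA your primers produce. With groundwater assA, that can be a mixture despite a correct band and matching read. An inflated input could make your date too optimistic, so check the product before modelling.

Clone the original reactions from a high-count well and the unaffected well, without reamplifying, and sequence around 20 clones each. Search a general database using DNA and protein, read the annotations, and calculate the proportions of assA, unrelated and unmatched clones. Count clones individually, as the share of sequence clusters doesn't measure inflation. The unaffected well is only a baseline, since it may contain real assA.

If assA predominates and the gel shows no other bands, pass the counts on. If unrelated genes are common, the counts are probably high, and I'd try redesigning the primers, then recheck specificity and coverage. Until the product proves mostly assA, give your modeller apparent copies flagged as possibly inflated, and don't present the resulting date as cautious.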